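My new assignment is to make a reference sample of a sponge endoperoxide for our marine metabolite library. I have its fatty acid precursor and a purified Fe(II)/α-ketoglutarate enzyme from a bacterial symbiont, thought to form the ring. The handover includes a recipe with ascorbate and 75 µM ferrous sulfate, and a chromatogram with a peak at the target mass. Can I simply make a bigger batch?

A peak like this can come from the endoperoxide itself or from an equal-mass isomer formed when spare Fe(II) splits its O–O bond. I could be bottling the wrong reference.

I will first omit the ferrous sulfate, letting chelator-free enzyme use the metal it retained, and run the inherited recipe beside it. After quenching without acid, I will compare retention times. If iron swaps the peak for another, I will scale up the unsupplemented reaction and verify its product. Support for this precaution is slim, so matching products would clear the old recipe.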